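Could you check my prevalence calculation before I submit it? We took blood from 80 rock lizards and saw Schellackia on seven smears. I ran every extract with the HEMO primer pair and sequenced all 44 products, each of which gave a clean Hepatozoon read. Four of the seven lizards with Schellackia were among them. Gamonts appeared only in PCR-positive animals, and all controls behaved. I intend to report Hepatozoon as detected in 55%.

Your calculation is right. Schellackia causes trouble when Hepatozoon is scored from a product that both parasites compete for, as with HepF300/HepR900. Those primers can return a clean Schellackia sequence from a lizard carrying both. You tested every animal with the HEMO pair, which is specific to hemogregarines, so that competition does not apply and you can score the results as they stand.

1. Count the 44 animals with confirmed sequences as Hepatozoon positive. The smears add no further cases, since all animals with gamonts are already included.

2. Record the other 36 as "not detected." This includes the three PCR-negative lizards with Schellackia on their smears. They already have a negative result from a suitable molecular test and need no extra one.

3. Divide positives by animals tested, which gives 44/80, or 55%. Add a binomial confidence interval. The 95% Wilson interval is about 44% to 65%.

4. Report Schellackia separately as 7/80, or about 9%, and say that it was detected by microscopy. It is usually sparse in blood, so smears give a minimum.

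5. Report four detected co-infections, or 5% of the sample. A small table of PCR results against smear findings will let readers see where each count came from.

6. State the tissue, extraction method, primers and controls in your methods. Describe the figure as prevalence detected by conventional PCR of blood, since very light infections can fall below that assay's detection limit. This also helps readers choose comparable surveys, as qPCR tends to find more infections and tail tissue fewer.

With the interval added, you can submit the 55% as planned.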